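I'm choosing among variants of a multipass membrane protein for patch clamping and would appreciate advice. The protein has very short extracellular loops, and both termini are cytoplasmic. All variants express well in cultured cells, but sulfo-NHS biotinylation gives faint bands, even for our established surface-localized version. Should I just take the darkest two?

Your known surface version barely labels, so those bands cannot rank delivery. Short loops may offer no accessible lysines; check your construct's predicted structure. Instead, image tagged variants confocally with a plasma membrane marker, alongside surface and ER-retained controls, blind and with fixed settings. Per cell, divide marker intensity where both channels exceed threshold by all above-threshold marker intensity. Average independent transfections, trusting only large differences. Confirm leaders against the retained control by plasma membrane fractionation, normalizing to Na/K-ATPase and checking ER contamination. Patch those that pass both tests.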